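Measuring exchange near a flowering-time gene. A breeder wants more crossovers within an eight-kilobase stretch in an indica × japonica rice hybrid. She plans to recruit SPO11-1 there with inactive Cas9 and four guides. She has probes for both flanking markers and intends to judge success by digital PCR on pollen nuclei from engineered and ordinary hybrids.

Over short intervals, pollen typing can produce as many false recombinants as true ones, pulling raw ratios toward one. The breeder should therefore type mixed parental pollen in parallel and calculate (engineered − mixture)/(ordinary − mixture), using recombinants per genotyped nucleus.

Beforehand, she should build dCas9-SPO11-1 from the intron-containing gene and show that it makes a spo11-1 null fertile. A cDNA version can fail this test under the same promoter and is unlikely to stimulate exchange. Because findings differ between laboratories, any increase needs confirming in the next generation.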